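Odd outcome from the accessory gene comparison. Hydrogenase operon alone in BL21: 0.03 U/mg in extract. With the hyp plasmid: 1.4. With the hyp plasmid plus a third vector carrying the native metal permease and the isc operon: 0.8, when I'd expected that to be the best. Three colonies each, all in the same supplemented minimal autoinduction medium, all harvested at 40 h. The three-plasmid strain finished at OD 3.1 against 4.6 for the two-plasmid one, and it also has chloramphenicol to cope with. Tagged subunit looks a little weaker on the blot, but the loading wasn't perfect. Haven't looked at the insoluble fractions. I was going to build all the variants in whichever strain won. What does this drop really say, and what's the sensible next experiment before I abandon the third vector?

The drop most likely reflects the burden of a third plasmid and antibiotic, or too much nickel for a permease strain, and it doesn't yet show that the permease or isc genes are unhelpful. The lower OD and possibly weaker band fit either. Your firm result is the nearly fiftyfold gain from hyp.

Check how much nickel you add. For the soluble Cupriavidus enzyme in M9 autoinduction, a permease can raise activity at 1 µM in a way that extra nickel alone doesn't, while 25 to 100 µM can cut that strain's activity and growth. Results differ between labs, and the regulatory hydrogenase induced with IPTG can benefit from 100 µM even with a permease, so test the range yourself.

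Timing comes next, because a slower strain autoinduces later and may have had less production time by 40 h. The inserts could also be doing harm, since an overexpressed membrane permease stresses cells, while extra IscR, if your construct includes it, represses the host's own cluster assembly.

I'd run one experiment with three strains: the two-plasmid strain, that strain with the empty third vector, and the full three-plasmid strain. Use three fresh transformants each, with chloramphenicol at about 17 µg/mL for both strains that need it. Grow the two-plasmid and full strains at 1, 25 and 100 µM nickel as well as your usual dose. Sample at 24, 40 and 56 h for OD and activity, and blot soluble and insoluble fractions against a total protein stain. Check beforehand that all three origins are compatible, and plate at harvest with and without each antibiotic to catch plasmid loss.

If the empty vector causes the same drop, it's burden. If the full strain catches up later, it's timing, and if lower nickel rescues it, the permease is probably oversupplying metal. If only the full vector hurts regardless, test the permease and isc separately, ideally from a weaker promoter. More subunit in the pellet would call for cooler expression, whereas higher activity per soluble subunit would mean the extra genes do help and are worth moving onto the hyp plasmid.

Meanwhile, start building the variants, since the operon plasmid is the same either way. I'd use the two-plasmid strain, which already gives roughly 2.5 times the activity per litre, unless the third vector clearly beats it with each at its best nickel dose.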